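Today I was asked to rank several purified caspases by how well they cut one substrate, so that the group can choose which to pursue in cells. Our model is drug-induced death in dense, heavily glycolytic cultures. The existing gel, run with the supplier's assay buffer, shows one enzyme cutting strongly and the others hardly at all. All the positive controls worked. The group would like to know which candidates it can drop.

I cannot drop any yet, because this ranking describes one pH and our cultures may acidify. The same screen would discard caspase-8 as a gasdermin E protease. That enzyme is weak in standard buffer, yet cuts markedly better at pH 6.5 and apparently bypasses caspase-3 in acidified cells. The support is narrow, so I must test whether my candidates behave similarly.

I will set a MES and HEPES caspase buffer to pH 7.4, 7.0 and 6.5 at 37 °C. At each value, I will incubate 2 µM substrate alone or with 100 nM of each enzyme, then compare fractions cleaved at 0, 30 and 120 minutes. Any band at pH 6.5 must vanish with a caspase inhibitor and with a cleavage-site mutant. Known substrates at both extremes will show whether general activity changes.

The ranking that counts is the one at the intracellular pH I measure after drug treatment. I will confirm it with individual knockdowns, because band size can conceal the enzyme responsible. Caspase-8 and caspase-3, for instance, both cut gasdermin E at Asp270.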